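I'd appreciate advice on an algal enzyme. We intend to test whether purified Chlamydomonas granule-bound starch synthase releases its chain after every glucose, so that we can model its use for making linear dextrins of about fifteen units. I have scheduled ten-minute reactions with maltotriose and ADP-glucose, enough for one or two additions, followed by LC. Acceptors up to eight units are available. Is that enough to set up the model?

Keep sampling until products pass seven glucoses and reach your target range. Enzymes of this kind can change behavior as chains lengthen, so check yours beyond its first additions.

Measure relative initial rates k on each acceptor. Compare product concentrations c, at equal glucose incorporation, with the release-every-step model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), varying unmeasured rates.

Then sample the eight-unit acceptor at several low conversions and subtract starting impurities. Put chain retention into your model only if the fraction of products with multiple additions extrapolates clearly above zero at zero conversion.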